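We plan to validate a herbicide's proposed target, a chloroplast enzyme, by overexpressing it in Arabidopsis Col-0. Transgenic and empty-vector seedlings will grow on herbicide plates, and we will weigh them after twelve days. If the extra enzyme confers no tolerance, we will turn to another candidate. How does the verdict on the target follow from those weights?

Seedling weight reflects herbicide, enzyme supply and host together, so equal weights cannot separate a wrong target from an unrevealing host. In yeast, extra ferredoxin protects Hap1-defective BY4741 against copper, perhaps through mitochondrial weakness exposing the benefit. W303 shows no protection, yet weakening its ferredoxin sensitizes it. Plants may behave similarly, so vary the host and lower the supply. Compare overexpressor with empty vector in two accessions at moderately inhibitory doses, then test a partial loss-of-function allele at a dose barely affecting wild type. Retain the enzyme until both tests are done.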